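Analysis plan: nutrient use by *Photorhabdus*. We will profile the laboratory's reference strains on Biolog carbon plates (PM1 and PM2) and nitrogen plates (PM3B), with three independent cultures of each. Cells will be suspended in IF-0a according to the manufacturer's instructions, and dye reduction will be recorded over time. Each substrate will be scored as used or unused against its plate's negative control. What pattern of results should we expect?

Expect weak plates, with usable substrates among the apparent negatives. *Photorhabdus* grows and respires poorly in IF-0a and does not use inorganic nitrogen in these assays. The fluid may inhibit the cells or may lack something they need. Replicates would share the problem, so the plan is amended as follows.

**Fluids will be compared first.** On a plain microplate at 28°C, each strain will be run in IF-0a and in the modified M9 below, with identical dye, cell density, 20 mM D-mannose and 0.05% w/v Casamino Acids. Each fluid gets mannose-free blanks, since Casamino Acids also supply carbon. Color above the blanks in M9 alone means that the base fluid matters. Similarly strong color in both qualifies supplemented IF-0a for mannose, with weaker substrates and nitrogen plates still to be checked. If neither responds, we will check inoculum, viability and mannose use.

**The complete M9 recipe will be the first remedy.** It lets *P. luminescens* TT01 and *P. asymbiotica* ATCC43949 respire on many carbon sources at 28°C, and the comparison will guide its use with other strains.

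1. Prepare 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A and no ammonium.
2. For PM1 and PM2, add 0.05% w/v Casamino Acids. Pilot this level, because the recipe is also given with 0.5% casein.
3. For PM3B, add 20 mM D-mannose instead.
4. Grow cells on LB agar for 48 hours at 28°C, suspend to 85% transmittance, and dilute 1:100 in the matching mix.
5. Dispense 100 µL per well and read for 48 hours at 28°C.

Wells repeatably above their negative control will count as positive in either fluid. No substrate will be scored as unused from a weak IF-0a plate.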